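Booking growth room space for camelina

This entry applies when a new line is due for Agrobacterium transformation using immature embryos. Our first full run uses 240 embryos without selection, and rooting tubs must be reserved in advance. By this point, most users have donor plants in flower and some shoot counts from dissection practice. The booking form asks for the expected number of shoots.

Base your booking on embryos that have been both pricked and inoculated. Inoculation can more than double shoot production in pricked embryos, so practice counts may leave you badly short.

1. Pre-culture mid-walking-stick embryos for three days, so that all groups start alike.
2. Allocate three dishes of 20 each to no treatment, pricking, inoculation, and both. The last matters most, because separate tests miss the interaction.
3. Include pricked, mock-inoculated dishes. The stimulation is only tentatively established and could reflect handling.
4. Prick hypocotyls three to five times, inoculate immediately by our production procedure, and co-cultivate for 48 hours at 21°C in darkness, so that the pilot matches the run.
5. Grow for ten weeks with 150 mg/L Timentin to suppress bacteria. Leave out hygromycin, which would mask regeneration capacity.
6. Multiply the combined group's shoots per starting embryo by 240. Pending those counts, reserve room for about 720 shoots, and recount at elongation to avoid wasting medium.
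7. Book selected runs separately, because this allowance does not hold under hygromycin.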